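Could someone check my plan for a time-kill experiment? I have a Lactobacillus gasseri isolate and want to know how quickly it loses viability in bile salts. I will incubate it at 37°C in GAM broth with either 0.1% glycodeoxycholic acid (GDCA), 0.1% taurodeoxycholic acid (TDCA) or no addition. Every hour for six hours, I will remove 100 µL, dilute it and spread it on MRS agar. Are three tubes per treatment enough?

Three independent cultures are a reasonable start, but halve the GDCA to 0.05% before you do anything else. At 0.1%, it can gradually gel a GAM culture. Plating is just as vulnerable to this as optical density, because your count assumes that the 100 µL represents the whole tube. Once the contents stop mixing, that assumption fails, and extra replicates will not rescue it.

Leave TDCA at 0.1%. Despite being a close chemical relative, it stays workable at that level.

Rehearse the entire incubation with and without bacteria, checking each hour that the broth runs when tipped and enters a pipette smoothly. This matters because the gelling is sparsely documented and its cause is unknown. If sterile broth gels, suspect the medium. If only cultures gel, acid production or bile salt hydrolysis may be involved. Either way, reduce the dose and rehearse again.

Then plot log10 CFU/mL against time, stating both concentrations. Should you need GDCA at 0.1% or above, measure a minimum inhibitory concentration on MRS agar instead, using about 0.1–0.75% for five days anaerobically.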